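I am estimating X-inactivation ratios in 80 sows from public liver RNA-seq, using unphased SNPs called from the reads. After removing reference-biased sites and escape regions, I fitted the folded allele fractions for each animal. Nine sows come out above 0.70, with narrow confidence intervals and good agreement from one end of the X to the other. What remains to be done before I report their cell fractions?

Check each sow's autosomes first. Some public samples are imbalanced there too, which bias filtering, narrow intervals and agreement along the X cannot exclude. For all 80, repeat your variant calling, filtering and folded fit, with identical thresholds, on the two autosomes closest in size to the X. Confirm that typical estimates fall within 0.50–0.60, and reject any sample in which either autosome reaches 0.60. Keeping those would overstate skew. Only when both pass should you read the X estimate as an approximate cell fraction, although X-specific artifacts remain possible.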